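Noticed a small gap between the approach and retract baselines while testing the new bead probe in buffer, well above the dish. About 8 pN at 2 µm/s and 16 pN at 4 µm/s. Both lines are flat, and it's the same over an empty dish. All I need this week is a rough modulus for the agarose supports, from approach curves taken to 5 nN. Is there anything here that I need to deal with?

No, you can go ahead. That gap is ordinary viscous drag on the bead and cantilever. It reverses with the direction of travel and doubles when you double the speed, just as you found.

The approach carries half the gap, so about 8 pN at your faster speed, which is under 0.2% of your 5 nN load. Your usual baseline subtraction removes that offset. Zero each approach curve on its own flat stretch before contact, keep one speed across the supports, and fit as normal.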